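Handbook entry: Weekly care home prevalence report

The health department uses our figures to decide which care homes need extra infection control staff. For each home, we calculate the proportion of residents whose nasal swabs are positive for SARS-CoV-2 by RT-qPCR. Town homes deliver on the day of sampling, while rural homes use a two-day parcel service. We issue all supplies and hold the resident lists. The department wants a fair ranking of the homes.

Rural homes could look healthier simply because weak positives decay on the journey. Protease added at our bench comes too late to prevent that.

1. Dispatch tubes already containing proteinase K at 0.4 mg/mL in 1 mL of nuclease-free water. This step matters most, because it protects RNA from collection onward, probably by destroying nasal RNases.
2. Replace unused tubes fortnightly. They need neither buffer nor refrigeration for that period.
3. Have carers put swabs straight into the liquid and record the time, because processing is due within three days.
4. Leave caps on for 30 minutes at 37°C followed by 30 minutes at 75°C, so heating precedes any opening. Maintain infectious precautions until inactivation is validated locally.
5. Purify the RNA, since weak positives count toward prevalence.
6. Divide positives by valid tests for each home, flagging late or overheated parcels, for which stability is unknown.

These storage limits rest on little evidence. Before issuing rankings, send paired resident swabs along the slowest route, one in enzyme water and one in commercial RNA stabilizer, and confirm agreement.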